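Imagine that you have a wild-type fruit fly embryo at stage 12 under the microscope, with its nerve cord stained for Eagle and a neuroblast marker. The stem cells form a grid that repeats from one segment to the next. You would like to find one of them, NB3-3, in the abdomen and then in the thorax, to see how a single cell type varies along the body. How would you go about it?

Most of you would look at the same grid point twice, and you would get two different cells. Abdominal half-segments have four Eagle-positive neuroblasts, while thoracic ones have five, and the fifth occupies NB3-3's abdominal position.

Both neighbours show Eagle, so you also stain for Msh. The extra cell has it, and NB3-3 lacks it in both regions. Ignore the two Eagle-positive cells at the rear, then look among the rest for the one without Msh. In the thorax, go one place outward from the extra cell and take that Msh-negative neighbour as NB3-3.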